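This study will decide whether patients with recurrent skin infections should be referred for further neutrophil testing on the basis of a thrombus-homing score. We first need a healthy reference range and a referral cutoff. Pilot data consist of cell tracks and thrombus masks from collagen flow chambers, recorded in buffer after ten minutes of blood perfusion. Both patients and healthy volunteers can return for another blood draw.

The natural first step would be to take a low percentile of the healthy pilot scores as the cutoff. We will not do so, because removing blood makes healthy neutrophils slower and directionless. That range could describe unguided movement, allowing real defects to pass as normal.

We will collect new recordings from directly labeled, hirudinated whole blood perfused at 100 s⁻¹ without interruption, through ten minutes of thrombus formation and twenty of tracking. Runs qualify only if blood flow and thrombus growth persist. Pilot movies will serve solely as negative controls.

After removing rolling cells, we will calculate speed, step angle to the flow, and distance from each cell center to the nearest thrombus edge at that time. Each donor's distances will be compared with those of equally many random tracks, matched in length and speed and started randomly in the same field.

A cutoff will be derived only after healthy controls collectively show upstream bias and proximity. Referral will not rest on proximity alone, since roughly a fifth of healthy people may lack it. We will also record antiplatelet medication, because aspirin can abolish direction while leaving speed normal.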